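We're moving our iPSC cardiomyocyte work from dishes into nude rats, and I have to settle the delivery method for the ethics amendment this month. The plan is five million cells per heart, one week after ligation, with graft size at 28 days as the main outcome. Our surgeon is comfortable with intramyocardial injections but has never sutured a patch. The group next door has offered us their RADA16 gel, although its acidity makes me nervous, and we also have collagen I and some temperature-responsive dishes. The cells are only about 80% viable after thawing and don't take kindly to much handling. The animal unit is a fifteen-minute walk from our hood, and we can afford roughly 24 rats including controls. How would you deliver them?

I'd inject intramyocardially. It suits your surgeon, needs little cell handling and is the best established route to a measurable graft.

Use five million live cells in about 75 µL of cold, neutralized collagen I at roughly 1 mg/mL, split across three sites in the infarct and border zone with a 29G needle. Enter obliquely, inject slowly and pause before withdrawing. Skip RADA16, since its acidity is an avoidable risk for fragile cells. Sheets from your temperature-responsive dishes need no sutures and are a reasonable fallback, but require extra culture and delicate transfer.

Your 80% viability is workable, so thaw at least 6.5 million per rat, plus extra for washing and syringe losses. Carry the cells over in medium on ice, then pellet and mix with collagen beside the surgeon. Rehearse the walk and needle passage first, checking viability and next-day attachment. If you can heat shock cultures a day before freezing, 42 °C for 30 minutes may improve survival.

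Allow four rats for a one-week engraftment pilot, twelve for cells and eight for vehicle, expecting some surgical losses. Measure grafts in serial sections with a human-specific marker and cardiac troponin.

Write the second thoracotomy into the amendment, along with Matrigel plus a pro-survival cocktail, the better documented vehicle, in case the pilot grafts are small.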